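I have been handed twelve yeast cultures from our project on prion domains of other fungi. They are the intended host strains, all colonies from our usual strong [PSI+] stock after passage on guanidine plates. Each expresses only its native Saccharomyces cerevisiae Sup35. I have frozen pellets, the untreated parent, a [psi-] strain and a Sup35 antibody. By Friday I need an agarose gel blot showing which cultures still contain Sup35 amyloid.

Before planning lanes, I should decide whether the textbook pattern is a fair requirement. It can fail with an uncharacterized prion domain, whose amyloid may partly withstand boiling in SDS or enter the gel only once boiled. For such a protein I would run every sample both ways and accept a smear in either lane.

These cultures, however, contain only native Sup35, and any prion they retain came from our usual stock. Those polymers are known to migrate without heating and to dissolve on boiling. No foreign domain is present, so conventional scoring will do.

1. I will lyse the pellets and clear at 1,600 g for 10 minutes, since a hard spin could remove polymers.
2. I will match total protein and add sample buffer to give 1% SDS and 50 mM DTT in Tris-acetate-EDTA with glycerol.
3. The twelve samples, the parent and the [psi-] control will sit at room temperature for about 7 minutes. An extra portion of the parent will spend that time in boiling water, to show the usual collapse.
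4. I will run them on 1.8% agarose with 0.1% SDS, transfer the gel with its wells, and probe for Sup35.
5. I will read the controls first. The unheated parent should smear, while the boiled parent and the [psi-] strain should give monomer.
6. I will call a culture positive if it gives a high-molecular-weight smear, and record monomer alone as no amyloid detected. An empty lane will send me back to check lysis, clearing and transfer, because every living culture makes Sup35.

That comes to fifteen lanes. I see no reason to boil the negatives in search of hidden polymers, since heating would only dissolve the prion I am looking for.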